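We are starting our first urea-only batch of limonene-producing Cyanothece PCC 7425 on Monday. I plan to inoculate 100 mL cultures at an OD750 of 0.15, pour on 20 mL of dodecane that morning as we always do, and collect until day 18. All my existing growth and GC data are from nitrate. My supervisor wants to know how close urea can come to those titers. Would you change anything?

Move the dodecane to Thursday. This strain tolerates it well on nitrate, but at your starting density on urea it suppresses growth and limonene yield. The few cells present probably release little during those 72 hours, whereas an early setback reduces production for the rest of the run.

On Monday, wash the cells twice in nitrate-free medium and start them on 1 mM urea, repeating that dose about every four days. Once the overlay is on, leave it there.

Support for exactly 72 hours is slim, and nobody knows why waiting helps. Include triplicates with Monday, Thursday and no overlay, and repeat that set on nitrate at twice the urea molarity. Divide each overlaid flask's growth by that of its solvent-free counterpart. If Thursday's flasks are still inhibited, try a later day or more inoculum.

Judge the schedules by all the limonene recovered, including sampled portions, divided by 0.1 L, since normalizing per cell can conceal poor growth. Tell your supervisor to expect at best about half the nitrate titer.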